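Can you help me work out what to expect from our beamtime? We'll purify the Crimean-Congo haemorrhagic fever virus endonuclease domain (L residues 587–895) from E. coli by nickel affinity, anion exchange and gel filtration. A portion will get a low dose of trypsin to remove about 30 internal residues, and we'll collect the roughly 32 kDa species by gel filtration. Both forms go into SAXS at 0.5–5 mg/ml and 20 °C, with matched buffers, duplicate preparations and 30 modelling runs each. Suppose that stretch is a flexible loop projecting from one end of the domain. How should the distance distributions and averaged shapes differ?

We start with 309 residues, roughly 35 kDa, and remove about 3 kDa. That is only a tenth of the mass, but a loop projecting from one end contributes disproportionately to the longest distances, so its loss should be visible.

Could cutting damage the core instead? That would require the two fragments to loosen or separate. Low-dose trypsin cuts exposed, flexible sites far faster than folded ones, and the core's packing normally holds the pieces together. Even 0.5 mg/ml is about 15 µM, so a complex that survives dilution during gel filtration should persist. Damage is unlikely, and a bell-shaped Kratky plot would support that.

Could uncut protein hide the difference? Gel filtration won't resolve 35 from 32 kDa, but 10% uncut material would reduce the difference by only about a tenth. Substantial contamination would be obvious on SDS-PAGE.

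We should therefore see similar main peaks in the distance distributions, with a longer tail for the intact protein. As rough estimates, trimming should reduce the maximum dimension by 1–2 nm and the radius of gyration by 0.1–0.3 nm. The averaged shapes should share a similar core, with an extra protrusion at one end of the intact form. That protrusion gives the loop's approximate location, smeared over its conformations.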